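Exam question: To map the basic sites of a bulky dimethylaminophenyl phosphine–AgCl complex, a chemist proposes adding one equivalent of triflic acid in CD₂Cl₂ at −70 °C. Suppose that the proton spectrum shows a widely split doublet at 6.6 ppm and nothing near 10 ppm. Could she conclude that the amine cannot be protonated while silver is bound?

Model answer: She could not. Her test reaction is coupled to a possible precipitation. Whenever a labile compound can expel a solid, the products reflect that driving force, and whether the counterion opposes it, as well as the basicity of each site.

Triflate leaves AgCl free to separate, exposing phosphorus. The doublet is therefore the P–H of silver-free ligand, and she would be dismissing a site that can accept a proton.

She should repeat the test with one equivalent of cold 4 M HCl in dioxane (0.25 µL per µmol). Nitrogen is then protonated with silver retained, apparently because chloride stabilises a soluble ammonium/P–AgCl₂⁻ zwitterion. She should seek N–H near 10 ppm at −70 °C, then confirm Ag–P coupling in the proton-decoupled ³¹P spectrum at −60 to −50 °C, staying out of the warmer range where the product breaks down.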